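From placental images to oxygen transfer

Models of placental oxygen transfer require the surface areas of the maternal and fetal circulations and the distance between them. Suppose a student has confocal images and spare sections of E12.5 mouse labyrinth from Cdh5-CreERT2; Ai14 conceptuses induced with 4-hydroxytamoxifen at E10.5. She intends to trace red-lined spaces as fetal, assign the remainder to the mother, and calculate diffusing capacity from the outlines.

Those assignments would inflate fetal surface, shrink maternal surface and distort diffusion distances. Both circulations have red borders: labeling includes sinusoidal giant cells and MCT1-positive syncytiotrophoblast I on the maternal side, along with fetal endothelium and about 70% of hematopoietic progenitors. Between them, MCT4-positive syncytiotrophoblast II remains unlabeled.

She should image MCT1 and MCT4 together with tdTomato. Spaces on the MCT1 side are maternal, and those on the MCT4 side are fetal, as CD34 on adjacent sections can confirm. These stains also test the labeling pattern, for which evidence remains slim.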